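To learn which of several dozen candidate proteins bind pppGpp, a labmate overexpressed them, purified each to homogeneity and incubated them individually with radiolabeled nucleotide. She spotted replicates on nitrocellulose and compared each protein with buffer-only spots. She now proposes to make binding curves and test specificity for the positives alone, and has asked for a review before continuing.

Go ahead and titrate the proteins that reproducibly exceed the buffer blank. Hold the probe at a trace concentration, vary the protein, and obtain fraction bound from (inner signal − inner area × outer-ring signal per area)/total signal. Fit each curve for Kd, then challenge the binders with unlabeled pppGpp and GTP.

Leaving competition until this stage can cost discoveries when crude lysates are ranked against one another. There, host GTP-binding proteins capture probe, and overexpressed ones stretch the plate's distribution, so selective binders may fall short of the threshold. That setting warrants testing every sample with and without 100 µM GTP from the outset.

Her proteins, however, are pure, and each is judged against buffer. There is no host binding to suppress, and a strong GTPase in one spot cannot alter the verdict on another. An extra GTP pass over the negatives would use protein with no reason to expect new binders, so her plan is sound. If she later wants to claim selectivity inside cells, she should extend the competition to millimolar GTP.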